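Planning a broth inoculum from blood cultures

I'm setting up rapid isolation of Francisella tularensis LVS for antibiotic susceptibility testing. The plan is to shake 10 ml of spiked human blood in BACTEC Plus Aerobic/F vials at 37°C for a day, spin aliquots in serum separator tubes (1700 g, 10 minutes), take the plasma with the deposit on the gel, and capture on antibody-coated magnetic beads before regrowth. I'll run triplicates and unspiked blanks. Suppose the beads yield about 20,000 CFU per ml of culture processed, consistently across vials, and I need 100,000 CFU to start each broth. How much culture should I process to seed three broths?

The detail to notice is what the yield is measured against. Your 20,000 CFU is the number recovered on the beads per ml of culture processed, so it already includes whatever is lost in the separator gel, left behind during transfer or missed at capture. Those losses would matter if you were calculating from the count in the vial, but here no further recovery correction is needed. Because the yield is consistent across vials, you can scale it directly.

Each broth needs 100,000 CFU divided by 20,000 CFU per ml, which is 5 ml of culture. Three broths need 300,000 CFU, or 15 ml in total. That volume refers to the blood and medium mixture drawn from the vial before spinning.

There is plenty available, since each vial holds roughly 35 to 40 ml once the blood is added. If the three broths are your independent triplicates, take 5 ml from each of the three vials and keep them separate through capture and regrowth. Use the same aliquot size and bead-to-sample ratio that gave you the stated yield, and process the same volume from the unspiked blanks.

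So process 15 ml, at 5 ml per broth. If you would like some spare for pipetting losses and a plate count of the inoculum, 6 ml per broth, or 18 ml overall, gives about 120,000 CFU each.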